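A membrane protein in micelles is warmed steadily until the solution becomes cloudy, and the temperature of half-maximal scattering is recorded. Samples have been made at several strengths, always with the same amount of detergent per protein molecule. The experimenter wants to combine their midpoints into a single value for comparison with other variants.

Both protein concentration P and detergent concentration D vary here. At one heating rate, small changes give

ΔTm ≈ a Δln P + b Δln D.

Protein promotes aggregation, suggesting a < 0. Detergent can protect even with micelles in excess, giving b > 0. Fixing the ratio makes the logarithmic changes equal, so

ΔTm ≈ (a + b) Δln P.

Nothing forces cancellation, and Tm rises if b exceeds |a|. These signs are not universal, so measure a with a fixed-detergent series and a + b with a fixed-ratio series. Then compare variants at identical P, D and rate.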